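## Weighting by cell count makes predictions worse

To predict a mixed culture's secreted enzyme activity, it seems natural to multiply each species' monoculture activity per cell by its count in the mixture. For amylase in Bacillus and Paenibacillus consortia, this gives several times the error of simply summing monoculture rates, even though counts change in coculture. The mismatch is easily misread as partners stimulating or suppressing secretion.

Be wary whenever you carry a per-cell secretion figure from one density to another. When partners rescue a strain that barely grows alone, the error can reach hundreds of times that of the plain sum, possibly inflated by dividing by a tiny count.

## Activity levels off with density

Per-cell scaling fails because secreted activity is not proportional to final cell count. In most of these species it levels off or stays flat as counts rise. One possible explanation is that starch breakdown products repress amylase expression. Alternatively, final colony counts may poorly reflect the biomass that made the enzyme.

## Start from the plain sum

Add the monoculture rates without weighting by abundance. This predicts well for the Bacillus-only mixtures, whose members grow on their own.

To account for population changes, replace per-cell scaling with a saturating curve for each species, V(n) = un/(K + n), where n is density, u is the plateau and K is the half-saturation density. Sum the curves at the coculture densities. This predicts far better than per-cell scaling, though less well than the plain sum.

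One workable calibration is to grow each species alone with partners' spent medium at 0 to 10%, filtered at 30 kDa and confirmed free of enzyme activity. Flat data cannot determine K, so use half the lowest density as a rough upper bound, and mean activity for u. Spent medium sometimes raises activity, which can inflate the plateau.

Report the summed curves' change between monoculture and coculture densities as the population effect. Report observed minus predicted activity separately, since the two can partly cancel. That remainder is only indirect evidence of altered secretion.

Measure mixtures containing a rescued strain directly. In this system, the plain sum underpredicts them and the curves overpredict them.

## Before scaling another secreted product

For other enzymes, organisms, media or harvest times, check first. Grow your main producer alone in triplicate to its monoculture density, its coculture density and one between, keeping substrate and harvest time fixed, and measure activity per cell. Scale that strain by cell count only if this stays roughly constant; otherwise start from the plain sum and test it on a few mixtures.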